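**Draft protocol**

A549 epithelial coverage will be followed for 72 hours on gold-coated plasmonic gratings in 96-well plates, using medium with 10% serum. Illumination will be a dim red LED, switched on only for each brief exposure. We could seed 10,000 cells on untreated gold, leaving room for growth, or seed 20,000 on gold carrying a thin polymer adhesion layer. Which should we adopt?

**Comments**

Light damage is the obvious concern in a long time course, but brief, dim red exposures make it unlikely.

The choice turns on the shallow depth that the grating senses. Where only the nearest material counts, an exposed surface seems ideal, yet a very thin adhesive film can repay the space it occupies by bringing much more of the sample close. Your first option risks few cells, weakly spread, and a trace that understates their growth.

I favour the second, using polyethyleneimine (PEI). With Caco-2 on nanocups it can outperform bare gold, poly-L-lysine and collagen IV, and 20,000 cells give a steady signal while 10,000 give a sparse one. Labs report mixed results, and A549 on gratings needs its own test.

1. Coat wells and blanks with 50 µL of 100 µg/mL PEI for two hours at 37°C. Include lower and higher concentrations, and bare wells.
2. Wash twice with sterile water to remove toxic free PEI.
3. Record baselines in warm medium.
4. Seed each surface with 10,000 and 20,000 cells.
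5. If coating helps, adopt the lowest concentration that saturates the signal with healthy cells and consistent replicates.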